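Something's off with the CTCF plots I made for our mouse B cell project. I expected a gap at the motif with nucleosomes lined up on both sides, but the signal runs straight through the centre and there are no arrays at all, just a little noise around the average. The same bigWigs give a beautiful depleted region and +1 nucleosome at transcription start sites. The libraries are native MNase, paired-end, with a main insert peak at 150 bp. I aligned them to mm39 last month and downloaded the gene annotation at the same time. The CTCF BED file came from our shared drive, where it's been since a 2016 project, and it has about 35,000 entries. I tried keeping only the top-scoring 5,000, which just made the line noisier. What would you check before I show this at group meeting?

Check the genome build of the CTCF BED file first. A 2016 file will be on mm9 or mm10, because mm39 wasn't released until 2020. Using those coordinates on mm39 samples essentially random positions, which gives your flat line, and taking fewer sites just adds noise. Your TSS plot works because that annotation matches the alignment, and it shows that the libraries and bigWigs are fine.

1. Confirm the mismatch. Extract about 100 bp around each site's centre from mm9, mm10 and mm39, and scan for the JASPAR CTCF motif with FIMO or HOMER. The correct build should give a strong central enrichment, while the others should be near background. An old README may save you the trouble.
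2. Convert the coordinates with UCSC liftOver, going through mm10 if the file is mm9. Nearly all sites should convert. Repeat the motif check on mm39, since liftOver will happily convert coordinates from the wrong starting build.
3. Centre each site on its best motif match and orient it by strand. Peak starts or broad peak midpoints blur the arrays. In deepTools computeMatrix, use reference-point mode with --referencePoint center, 1 kb on each side and 10 bp bins, because the default anchors on the region start.
4. If the origin remains unclear or the plot stays flat, replace the file. ENCODE has CTCF ChIP-seq peaks for the mouse B cell line CH12 and for spleen, which you can lift from mm10. This also covers the possibility that the old file lists predicted motifs, many of which are unbound.

You should then see a central gap, with the first nucleosomes roughly 120–150 bp to either side and several more at about 190 bp intervals. Put the build in the new filename, and if you can't regenerate the plot before group meeting, show the TSS result and leave CTCF for next time.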